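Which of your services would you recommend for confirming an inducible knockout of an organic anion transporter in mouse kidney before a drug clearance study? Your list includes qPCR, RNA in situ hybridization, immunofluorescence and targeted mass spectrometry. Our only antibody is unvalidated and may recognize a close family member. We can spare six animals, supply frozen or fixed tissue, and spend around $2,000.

I'd recommend targeted mass spectrometry, because transporter protein determines clearance and unique peptides distinguish close relatives without an antibody.

- Use three knockouts and three Cre-negative littermates of the same sex, all given inducer and collected at the interval planned for your clearance study. Stable tubular transporters can outlast their mRNA by weeks, so if your protein's turnover is unknown, allow about five weeks from the start of induction.
- Send snap-frozen cortex for measurement of two or three unique peptides, ideally including the related transporter to check compensation.
- Add qPCR with a primer inside the deleted exon as inexpensive supporting evidence.

Get a quote first, since developing a new peptide assay could exceed $2,000. If it does, choose qPCR alone, accepting that it cannot establish protein loss. Skip immunofluorescence with this antibody, but fix the opposite kidneys in case partial deletion needs mapping by exon-specific in situ hybridization.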